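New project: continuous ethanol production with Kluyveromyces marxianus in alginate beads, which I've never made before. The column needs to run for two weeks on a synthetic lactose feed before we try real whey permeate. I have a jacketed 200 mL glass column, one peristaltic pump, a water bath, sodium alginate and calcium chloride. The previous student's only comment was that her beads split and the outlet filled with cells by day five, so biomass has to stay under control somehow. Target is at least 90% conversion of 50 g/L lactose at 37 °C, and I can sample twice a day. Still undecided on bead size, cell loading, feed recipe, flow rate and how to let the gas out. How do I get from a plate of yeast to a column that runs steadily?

I would use 2 mm beads, upward flow and a feed containing calcium but little nitrogen. Overgrowth, trapped gas and calcium loss probably split the earlier beads. Don't omit nitrogen entirely, because fermentation will fade. Treat these numbers as starting points.

1. Confirm that your strain ferments lactose, then grow a colony through a starter into 1 L of yeast extract, peptone and lactose medium, shaken overnight across several flasks.

2. Mix about 10 g of wet cells into 100 mL of sterile alginate at a final 2.5%. Dissolve the alginate the day before, since it clumps.

3. Drip through a fine needle into gently stirred 20 g/L calcium chloride and cure for an hour or two. Practice without cells first, and accept beads up to 3 mm.

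4. Prepare feed containing, per liter, 50 g lactose, 0.5 g yeast extract, 0.2 g ammonium sulfate, 0.2 g monopotassium phosphate, 0.25 g magnesium sulfate and 1 g calcium chloride, at pH 4.5. Sterilize the calcium separately and avoid citrate or phosphate buffers, which dissolve the gel.

5. Fill the sterile column about 60% with beads between mesh screens, leaving room for expansion. Vent the headspace through a filter and let liquid overflow by gravity, so one pump suffices. Expect several liters of gas daily.

6. Recirculate overnight at 37 °C, then feed at 15 mL/h. Increase by 5 mL/h each day while residual lactose stays below 3 g/L, then hold for your two weeks.

7. At each sampling, record lactose, ethanol, pH, outlet turbidity and bed height. Aim for under 5 g/L lactose and roughly 21 to 25 g/L ethanol. Some free cells are normal.

If beads swell and turbidity climbs, halve the nitrogen. If conversion falls with intact beads, slow the flow and give richer feed for six hours. Soft beads need more calcium. Should gas keep breaking up the bed, move the beads to a gently stirred, vented vessel.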